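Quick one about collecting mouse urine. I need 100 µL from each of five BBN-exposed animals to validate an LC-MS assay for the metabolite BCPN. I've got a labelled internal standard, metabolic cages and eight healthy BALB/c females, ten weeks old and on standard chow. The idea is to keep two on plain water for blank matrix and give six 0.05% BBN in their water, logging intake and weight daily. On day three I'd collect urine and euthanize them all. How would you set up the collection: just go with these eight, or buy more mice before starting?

Six exposed mice for five samples leaves one spare, so the collection falls short only if two animals each yield under 100 µL. An adult female mouse typically passes several hundred microlitres to a millilitre or more daily. A spot sample could easily miss the target, but a full day in a metabolic cage should clear it several times over.

If intake and weights looked normal and the samples were still inadequate, the likeliest cause would be urine lost between mouse and tube. Small drops dry on the funnel or soak into food crumbs, and a short collection leaves little to cover those losses. That risk depends on collection time and handling, and additional animals would be subject to it equally. Modest evaporation matters little here, since the purpose is to validate measurement in real urine, with no excretion rate to estimate.

Too little analyte is unlikely. BBN is rapidly oxidised to BCPN, its major urinary metabolite, so three days at 0.05% should give ample signal. The tumours and obstruction associated with BBN take months to develop and give no reason to expect attrition by day three. Reluctance to drink could reduce output, but the daily logs would already reveal it.

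The two controls must supply calibrators and quality controls, which could demand more volume than the exposed samples. However, BCPN at this dose should be abundant enough to require substantial dilution, so a day's urine from two mice will go a long way. The labelled standard should compensate for differences in ion suppression between animals. Two blank sources would be too few for a formal regulatory selectivity assessment, but no such requirement is stated.

Go with these eight. House them individually in the metabolic cages for the final 24 hours, with food and their assigned water available, and confirm the volume in each tube before euthanasia. If fewer than five exposed animals have reached 100 µL, continue collecting from those that are short until they do.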